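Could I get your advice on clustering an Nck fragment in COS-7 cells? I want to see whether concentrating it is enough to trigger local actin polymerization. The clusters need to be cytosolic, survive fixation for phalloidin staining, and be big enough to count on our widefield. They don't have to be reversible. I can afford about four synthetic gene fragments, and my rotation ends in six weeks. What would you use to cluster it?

I'd use the self-assembling peptide Y15 fused to tetrameric Azami-Green (Y15-AG), cotransfected with Y15-mCherry-Nck. This scaffold forms visible granules without induction and supports Nck-dependent actin assembly in COS-7 cells. Some granules form in the nucleus, so count only the cytosolic ones.

Keep Y15 at the N-terminus of each fusion, since it can assemble poorly at the extreme C-terminus. Order these four fragments with overlaps for a CMV vector:

- Y15-AG provides the scaffold. Avoid monomeric Azami-Green, which clusters but looks diffuse, since tetramerization helps granules form.
- Y15-mCherry serves as the carrier and the no-Nck control.
- Nck1 residues 1 to 258 supply the three SH3 domains.
- The same fragment with all three SH3 domains inactivated tests specificity.

Also make mCherry-Nck without Y15 by PCR, as your unclustered control.

Start with 500 ng total DNA per 24-well coverslip, at scaffold to Nck ratios of 1:1, 4:1 and 9:1. At 24 to 48 hours, fix in 4% methanol-free formaldehyde for 15 minutes, permeabilize with 0.1% Triton and stain with far-red phalloidin. Score actin-positive granules in cells of similar mCherry brightness.

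Allow two to three weeks for synthesis and cloning, and test the scaffold alone first, before and after fixation. If the granules are too small, raise the scaffold share or wait 48 hours. Cry2olig is a good fallback if a neighbour has it, and better for kinetics, but needs blue light until fixation.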